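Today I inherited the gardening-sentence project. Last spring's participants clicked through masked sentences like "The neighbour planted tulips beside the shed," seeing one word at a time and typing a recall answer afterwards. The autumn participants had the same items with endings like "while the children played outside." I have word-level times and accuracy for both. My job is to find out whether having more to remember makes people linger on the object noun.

Unchanged words can be read much faster when the sentence around them gets longer, even if the extra words come afterwards. So I should expect "tulips" to take perhaps a quarter less time in autumn, even with poorer recall. Calling that a memory-load effect would confuse load with length.

The evidence for that size is thin, and our seasons weren't randomized. I'll describe the difference, then propose randomly assigning length to check it. To isolate load, I'll vary the recall demand while everyone reads equally long sentences.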